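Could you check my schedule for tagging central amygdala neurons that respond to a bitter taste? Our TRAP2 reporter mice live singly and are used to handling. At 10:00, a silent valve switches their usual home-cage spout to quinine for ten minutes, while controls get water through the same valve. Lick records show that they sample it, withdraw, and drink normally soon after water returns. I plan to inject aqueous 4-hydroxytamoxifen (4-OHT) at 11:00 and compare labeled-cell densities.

Dosing about an hour after the stimulus, near peak Fos, is standard, and its weakness is that it also captures neurons activated by delivering the stimulus. That matters with injected formalin, where restraint and the needle excite the central amygdala. There, waiting about five hours lets the procedural response fade while pain-driven activity continues.

Your quinine arrives through a familiar spout with nobody touching the mouse, so there is no delivery response to wait out. The taste is also brief, and a long delay would risk missing the cells you want. Keep 11:00.

Prepare the 4-OHT fresh and give 50 mg/kg intraperitoneally to both groups, handling them identically. That injection contributes background at any delay, and your water controls account for it. Use the lick records to confirm that each mouse sampled the spout during the ten minutes, then leave the cages undisturbed until the next day.

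Once the reporter has accumulated, count each hemisphere and subdivision at matched rostrocaudal levels. Compare quinine with water, using mice as the replicates.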